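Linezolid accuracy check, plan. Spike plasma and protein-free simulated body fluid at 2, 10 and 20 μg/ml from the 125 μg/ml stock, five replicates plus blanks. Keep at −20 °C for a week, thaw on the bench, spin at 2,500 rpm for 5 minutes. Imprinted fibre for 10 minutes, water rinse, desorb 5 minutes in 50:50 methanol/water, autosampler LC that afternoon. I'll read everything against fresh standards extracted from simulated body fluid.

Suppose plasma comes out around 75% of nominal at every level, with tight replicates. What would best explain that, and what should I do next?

A constant 25% shortfall with tight replicates indicates a proportional bias. The plasma samples differ from the standards in two relevant ways: they were stored, and they contain protein.

Degradation would have to remove a quarter of the drug during one frozen week, one thaw and a few hours in the autosampler. Linezolid is stable under such mild conditions, and losses should be a few percent at most. The stored simulated fluid provides a check, since a result near nominal would exclude general handling loss, while breakdown specific to plasma is unlikely for this drug.

Protein binding fits both the direction and the size. The fibre samples free linezolid, and about 30% is bound in plasma, with little concentration dependence over this range. Against protein-free standards, plasma should therefore read roughly 70–75% of nominal. Slower diffusion in plasma may contribute during a ten-minute extraction. The gentle spin will not pellet albumin or the drug bound to it.

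The best explanation is thus lower extraction from plasma, mainly through protein binding, read against a calibration in the wrong matrix. The next step is to prepare standards in blank plasma, extract them identically and repeat the accuracy check, which should return values near 100%. The added volume should be equal across standards and samples, preferably using a stronger stock, because the top spike currently makes up 16% of the sample. Including freshly spiked plasma beside the stored samples will document stability in the same run.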